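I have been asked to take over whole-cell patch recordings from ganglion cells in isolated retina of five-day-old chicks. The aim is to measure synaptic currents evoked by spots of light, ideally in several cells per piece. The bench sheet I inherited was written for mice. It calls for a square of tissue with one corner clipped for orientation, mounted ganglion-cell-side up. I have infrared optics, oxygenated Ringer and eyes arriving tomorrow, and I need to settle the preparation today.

I must cut a piece with a smooth, round outline from an area that has never folded, however small that leaves it. Chick retina is prone to spreading depression, and corners tend to start it. The depolarisation travels a few millimetres a minute, so patching far from the edge would not protect my cell or the circuit feeding it. Using a pipette instead of an array changes nothing about that.

I will dissect in high-magnesium Ringer, without counting on it to make a square safe. While flattening the dorsal slab, I will note any folds, then cut 2–3 mm of tissue clear of them and round it before transfer. A drawing will replace the clipped corner. I will carry the piece on a spoon, trim grip marks along a curve, and record in normal magnesium.

The case for rounding is practical experience, with no controlled comparison behind it. I will therefore repeat a test flash for each cell and look out for a moving milky front. If one comes, its origin should show me what to fix.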